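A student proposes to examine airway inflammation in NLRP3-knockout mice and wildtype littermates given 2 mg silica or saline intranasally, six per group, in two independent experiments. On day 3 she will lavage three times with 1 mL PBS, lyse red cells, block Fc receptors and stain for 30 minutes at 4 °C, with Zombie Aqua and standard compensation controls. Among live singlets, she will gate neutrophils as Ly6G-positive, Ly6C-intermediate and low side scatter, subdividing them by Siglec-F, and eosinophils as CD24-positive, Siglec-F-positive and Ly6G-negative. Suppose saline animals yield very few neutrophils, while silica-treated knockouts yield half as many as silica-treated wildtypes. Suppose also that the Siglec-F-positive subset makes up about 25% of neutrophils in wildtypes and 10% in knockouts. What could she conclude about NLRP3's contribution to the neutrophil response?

Let's put 100 neutrophils on the board for a silica-treated wildtype and 50 for a knockout. We then have 25 versus 5 Siglec-F-positive cells, and 75 versus 45 Siglec-F-negative cells. The saline animals tell us that silica drives essentially all of this.

Could the Siglec-F-positive cells be eosinophils? To explain the drop from 25% to 10%, roughly a sixth of the wildtype neutrophil gate would have to be misidentified. But eosinophils are generally Ly6G-negative with high side scatter, so they fail two of our criteria, and acute silica inflammation is predominantly neutrophilic. Alveolar macrophages also carry Siglec-F, but fail the same criteria, while singlet gating limits attached cells. Contamination on that scale is unlikely.

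Could swallowed silica push neutrophils out of the low side scatter gate? Particles do increase scatter, but to create the twofold difference we would need to lose an extra half of the knockout neutrophils. Both genotypes receive the same dose, macrophages take up much of it, and NLRP3 acts downstream of uptake. We can inspect Ly6G against ungated side scatter, but have little reason to expect such selective loss.

She can therefore conclude that NLRP3 contributes to airway neutrophil accumulation on day 3, with about half the response persisting without it. The Siglec-F-positive subset depends on it disproportionately, falling about 80% in number against 40% for the remaining neutrophils. These measurements leave open whether NLRP3 promotes that subset's recruitment, survival or acquisition of Siglec-F in the lung.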